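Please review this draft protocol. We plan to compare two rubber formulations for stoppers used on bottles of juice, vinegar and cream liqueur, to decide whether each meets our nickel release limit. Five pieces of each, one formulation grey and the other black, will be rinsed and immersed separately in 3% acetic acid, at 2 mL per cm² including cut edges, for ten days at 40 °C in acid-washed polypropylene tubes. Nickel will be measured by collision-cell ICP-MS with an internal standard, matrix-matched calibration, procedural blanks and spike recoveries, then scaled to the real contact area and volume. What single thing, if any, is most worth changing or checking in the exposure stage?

Ten days at 40 °C is a conventional exposure for prolonged storage, and acid-washed tubes with procedural blanks deal with stray nickel. Cut edges may release more than moulded surfaces, but you count their area, and any excess tends to make the result conservative. Vinegar is usually somewhat stronger than 3% acetic acid, although the pH difference is small.

The colours suggest that the rubbers have different fillers. If the grey one contains chalk, it could consume some acid and so weaken its own extractant. However, you supply about 1 mmol of acid per cm², enough to dissolve 50 mg of calcium carbonate, so attack on filler near the surface is unlikely to exhaust it. Real vinegar would attack that filler too.

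The rubbers may also hold nickel in different chemical forms. Acetic acid is a suitably severe extractant for nickel impurities in mineral fillers, and so represents juice and vinegar well. But some rubbers, particularly dark ones, contain nickel dibutyldithiocarbamate as a protective additive, and this complex is lipophilic and practically insoluble in water. The fat and alcohol in cream liqueur could penetrate the rubber and extract it where aqueous acid removes little. One formulation could therefore pass merely because its nickel is in a form that your simulant misses. Good spike recoveries would not reveal this, since they concern only nickel already in solution. I do not know that either rubber contains such an additive, but nothing stated excludes it.

The main remaining risk is a false pass for cream liqueur. I would add a parallel exposure of fresh pieces of both rubbers in 50% ethanol, the usual simulant for such drinks, under the same conditions. Evaporate and digest those extracts before ICP-MS, and judge each formulation on the higher of its two results.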